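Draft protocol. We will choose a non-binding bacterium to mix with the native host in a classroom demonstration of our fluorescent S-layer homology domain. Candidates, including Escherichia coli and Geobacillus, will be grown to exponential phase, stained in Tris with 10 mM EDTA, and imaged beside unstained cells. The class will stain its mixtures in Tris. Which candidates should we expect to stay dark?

Comments. Autofluorescence is the obvious worry, but the unstained cells account for it. Less obviously, the screen uses a condition that can loosen parts of the specimen, and a part shed in handling looks like one that never existed. The enzyme formate hydrogenlyase shows the pattern: purified under oxygen-free gas containing hydrogen, it retains hydrogenase activity but sheds a subunit, possibly because hydrogen weakens the contact.

Here EDTA disrupts lipopolysaccharide and S-layers. Both named candidates may look dark in the screen and then glow in class. Such a domain can label either when untreated, probably through ligands in those layers, so lacking the usual wall polysaccharide doesn't qualify E. coli as a negative.

1. Split every candidate culture, however unlikely a binder, and include the host.
2. Stain with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C, with and without 10 mM EDTA.
3. Wash twice and score intact cells.
4. Choose a candidate that stays dark without EDTA.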